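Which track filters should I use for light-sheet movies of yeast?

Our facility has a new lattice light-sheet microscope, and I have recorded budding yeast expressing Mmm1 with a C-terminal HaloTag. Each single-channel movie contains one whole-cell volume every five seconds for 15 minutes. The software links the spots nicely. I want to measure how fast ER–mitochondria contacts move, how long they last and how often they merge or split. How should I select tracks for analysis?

Most people would begin by keeping the bright, long tracks. That removes some noise, but neither brightness nor persistence is an established sign of a contact. Mmm1 is an ER membrane protein, and its C-terminal fusions form foci away from mitochondria, without detectable ERMES partners, in around 25% of cells. Better optics cannot tell you whether an unlabelled mitochondrion is nearby, and both growth and mean spot number can look normal. Label your current results as tracks of Mmm1 foci.

For contact dynamics, record new movies as follows. The first two steps matter most.

1. Move the tag to the C terminus of endogenous Mdm34 or Mdm12.
2. Record a mitochondrial matrix marker at every time point, covering the cell with planes 0.2–0.3 µm apart.
3. Confirm in single planes that each focus stays on or beside a mitochondrion throughout its track. Foci carrying two labelled subunits can supply a distance cutoff.
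4. Accept a new focus only once it has lasted one minute. For a merger or split, require one minute in each state and confirm the event within one plane.
5. Treat tracks cut off by the start or end of recording as lower bounds on lifetime. Do not expect to capture complete disassembly in 15 minutes.
6. If you cannot replace Mmm1, retain only tracks that pass step 3, ideally with a second subunit present. Give the proportions of foci discarded and cells affected.

Genuine foci should travel with mitochondria at roughly 0.4 µm per minute, although speed alone does not verify them. These expectations have a narrow basis in W303 cells. The stray foci are not confined to one tag, but use step 6 to find how common they are with your HaloTag fusion.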